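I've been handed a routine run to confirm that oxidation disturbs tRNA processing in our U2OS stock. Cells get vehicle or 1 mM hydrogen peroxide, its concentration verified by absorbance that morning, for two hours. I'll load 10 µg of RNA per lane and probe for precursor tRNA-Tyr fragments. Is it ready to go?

Decayed peroxide is the usual fear, but the absorbance reading covers it.

I'm relying on one stressor to produce RNA fragments, and that can fail when a signal needs two events and the stressor supplies one. Abundant tRNA halves need RNases released from RNH1 plus oxidative inhibition of the RTCB ligase. Peroxide gives only inhibition, and arsenite only release, which N-acetylcysteine doesn't block. Studying oxidative halves therefore calls for 100 µM menadione for two hours, which gives both and is blocked by that antioxidant.

My fragments, though, come from ordinary splicing. The precursor is cut anyway, and its pieces pile up when RTCB can't join them. The requirement for RNase release is absent, so peroxide suits the job. Responses vary between labs, and this run is itself the check on ours. I'll go ahead as written.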